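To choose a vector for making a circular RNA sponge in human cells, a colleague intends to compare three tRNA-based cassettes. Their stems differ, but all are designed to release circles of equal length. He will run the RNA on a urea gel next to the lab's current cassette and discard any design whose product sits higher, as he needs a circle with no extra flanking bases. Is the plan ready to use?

Most people would start as he does, by keeping whatever lines up with the control. That risks discarding a correctly processed design. In a tagged fly leucine tRNA reporter, lengthening a helix retards the circle although the junction is unchanged. The reason is unknown, and whether sponge circles do this is something he must check.

He should write down each intended circle, reverse transcribe RNA from the control and candidates, and amplify across the joins with divergent primers. A product ladder stepping by one circle length supports circularity. Sequencing the joins and aligning each to its own cassette's precursor will show whether flanking bases were gained or intended bases lost.

If a candidate gives two bands, a pooled read cannot vouch for both. Sequencing separate gel slices is worth trying, though nicking or cross-contamination means that agreement won't prove two intact circles.

I would change the rejection rule. He should drop designs with incorrect junctions and keep a slow design with the intended junction, recording its shift as unexplained.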